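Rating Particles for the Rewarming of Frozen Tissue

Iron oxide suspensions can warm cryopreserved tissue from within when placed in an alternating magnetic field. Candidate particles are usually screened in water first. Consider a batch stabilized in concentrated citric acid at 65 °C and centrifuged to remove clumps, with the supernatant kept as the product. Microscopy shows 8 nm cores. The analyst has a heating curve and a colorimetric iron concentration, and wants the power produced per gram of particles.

Determine the particle mass from the spontaneous magnetic moment of the finished suspension. Warm citric acid converts some oxide into dissolved complexes and fragments below about 3 nm. These survive centrifugation and count in colorimetry, yet scarcely heat. They often hold about half the iron, making the particles appear half as effective.

Seal a known volume, V, freeze it at 250 K and measure moment against field to about 5 T. Subtract the water and holder background, then extrapolate the linear high-field region to zero field. Use this intercept, m₀, because the highest-field reading includes paramagnetic iron.

The magnetic oxide concentration is c = m₀/(σV), where σ is the specific magnetization of bare cores, about 50 A·m²/kg at this size. SI inputs give c in mg/mL. Specific loss power is the sample heat capacity times the warming rate, corrected for background and losses, divided by the grams of magnetic oxide heated.

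As a cross-check, calculate F = 0.70c/(total iron concentration), which should approach one for a citrate-free control. Measure every batch, and report F, field amplitude, frequency and σ with its uncertainty.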